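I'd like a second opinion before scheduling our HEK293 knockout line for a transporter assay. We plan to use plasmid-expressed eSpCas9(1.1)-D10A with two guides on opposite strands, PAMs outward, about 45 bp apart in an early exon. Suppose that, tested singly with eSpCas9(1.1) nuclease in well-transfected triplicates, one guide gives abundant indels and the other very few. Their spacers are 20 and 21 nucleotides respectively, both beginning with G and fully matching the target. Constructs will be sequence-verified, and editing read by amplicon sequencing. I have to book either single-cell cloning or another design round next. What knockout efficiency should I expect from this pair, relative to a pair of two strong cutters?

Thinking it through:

Paired nicking needs both guides, so the natural forecast is that the weak one limits the pair and knockout is poor. The geometry raises no concern, since outward PAMs at roughly this spacing suit D10A, and well-transfected triplicates make delivery or noise unlikely explanations.

But could the pair work well anyway? That depends on why the second guide failed. I notice it has the 21 nucleotide spacer, and eSpCas9(1.1) often tolerates extra 5′ length badly, even when the extra base matches. So this may be a perfectly accessible target with a guide that trips up one step of cleavage.

Indels from a single guide mainly report cutting of both strands. An enzyme that binds and only nicks would look almost inactive, because isolated nicks are usually repaired faithfully. The D10A version needs only its HNH domain to cut the target strand. The guide's 5′ end lies near RuvC, and the eSpCas9 substitutions weaken contacts with the displaced strand that RuvC cuts. The defect could therefore fall largely on an activity the nickase has already given up. A strong partner opening and nicking DNA nearby might also help the weaker complex, though that is more speculative.

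The alternative is that this guide binds poorly or fails to activate HNH, which would sink the pair. The nuclease test cannot separate these cases, but the full match and the particular combination of length and enzyme incline me toward useful nicking.

With modest confidence, I expect substantial knockout, plausibly approaching that of two strong cutters and well above what the weak guide suggests. I would book single-cell cloning, and check frameshift frequency by amplicon sequencing of the bulk cells given the actual nickase pair before sorting.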